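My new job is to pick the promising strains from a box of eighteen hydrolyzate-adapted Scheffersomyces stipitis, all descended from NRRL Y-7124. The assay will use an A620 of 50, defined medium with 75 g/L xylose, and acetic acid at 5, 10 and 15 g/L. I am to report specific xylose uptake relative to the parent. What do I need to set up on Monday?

My instinct is to grow everything on xylose so that nothing lags. But that could cost me something like half of the good strains, because under these conditions some only outrun the parent when they come from glucose. Using only glucose would hide the others.

So I need 38 starter flasks, one of each sugar for all eighteen strains and the parent. I'll average uptake over the acid levels and keep two league tables, each with its own parent reference. The top strains from both will go into our actual hydrolyzate, and I'll choose there.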